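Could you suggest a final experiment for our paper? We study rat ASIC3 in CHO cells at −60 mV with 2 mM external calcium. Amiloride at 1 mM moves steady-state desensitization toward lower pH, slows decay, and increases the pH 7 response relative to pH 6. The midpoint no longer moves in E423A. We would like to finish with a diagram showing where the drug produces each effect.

Repeat all three wild-type measurements at −60 and +50 mV, alongside fractional block. Expect the slower decay and increased ratio to persist, suggesting action outside the membrane field. Expect most of the midpoint shift to go as block weakens, suggesting that amiloride in the outer pore obstructs desensitization.

Keep your 2 mM calcium, use one internal solution, and run same-day controls. Rest at pH 8, condition for 20 seconds, and test at pH 6, with amiloride present only while conditioning. Verify that longer exposure gives the same answer. Use 0.05-unit steps around the control midpoint, plus several acidic points. Obtain each midpoint from I/Imax = 1/[1 + 10^(n(pH50 − pH))], fitting n too, and compare the drug-induced shifts.

Don't draw amiloride on E423 yet. That mutation substantially moves the midpoint by itself and may simply disturb desensitization. The pore mutation G445C is a cleaner check because it reduces the shift while sparing the baseline, although it requires wild-type coexpression. Even if everything agrees, label the pore site as proposed.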